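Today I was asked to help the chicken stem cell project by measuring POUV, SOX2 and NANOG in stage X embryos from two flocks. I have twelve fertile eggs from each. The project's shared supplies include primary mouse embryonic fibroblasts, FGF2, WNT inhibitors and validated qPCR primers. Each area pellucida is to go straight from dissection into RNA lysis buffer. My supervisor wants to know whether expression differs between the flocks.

I should run an ordinary RT-qPCR comparison, with each embryo as one biological replicate. The fibroblasts on the supply list would matter if I were deriving colonies in FGF2 and WNT inhibitors. Chicken blastoderm tends to differentiate on primary mouse feeders under those conditions, and I would choose STO cells for that work. My samples are lysed at dissection, however, and never touch a feeder. There is nothing to change.

I will match egg storage between flocks, confirm the stage, and alternate flocks as I dissect. After extraction and DNase treatment, I will reverse-transcribe equal amounts of RNA. Both flocks will appear on every plate, along with no-template and no-reverse-transcriptase controls.

For each gene, I will average technical replicates and subtract the mean Ct of two stable reference genes to get ΔCt. I can then compare flocks with Welch's t-test, applying Holm's correction for three genes. Provided amplification efficiencies are close to 100%, I will report fold changes as 2^(−ΔΔCt), with confidence intervals.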